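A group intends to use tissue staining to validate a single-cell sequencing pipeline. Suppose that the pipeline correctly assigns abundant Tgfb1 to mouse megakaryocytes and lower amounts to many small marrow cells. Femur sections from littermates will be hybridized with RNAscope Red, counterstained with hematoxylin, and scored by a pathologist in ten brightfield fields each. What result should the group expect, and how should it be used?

Model answer: One method is being treated as the standard for another, although it must pick out its signal from unevenly dark surroundings. Such a standard confirms strong, exposed signals and overlooks weak, obscured ones. Its own false negatives then look like false positives in the method under test.

The pathologist will readily see red in megakaryocytes, which combine high expression with ample cytoplasm. In small cells, the fewer dots lie over or between dense, closely packed nuclei, and many will go unseen. The group should expect agreement for megakaryocytes and a shortfall elsewhere, of a size that cannot be predicted. It might blame ambient RNA in the sequencing data and adjust a sound pipeline to erase real expression.

The brightfield scores should not be used to reject those assignments, because brightfield undercounts RNAscope Red positives in counterstained marrow. The red reaction product also fluoresces, so the same ten fields should be imaged through a TRITC/Cy3 filter, where signal should prove much more widespread. Dots should be counted in fluorescence within brightfield cell outlines, with signal strength reported separately from percent positive. A cell should be recorded as "not detected" only when it falls below a fluorescence threshold set on an identically imaged negative-probe section, and a positive-control probe confirms preserved RNA.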